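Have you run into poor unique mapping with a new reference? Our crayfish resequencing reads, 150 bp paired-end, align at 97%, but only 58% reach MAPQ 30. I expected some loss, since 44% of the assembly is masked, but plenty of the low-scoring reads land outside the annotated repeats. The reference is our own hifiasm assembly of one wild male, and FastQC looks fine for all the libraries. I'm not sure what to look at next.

My best bet is uncollapsed haplotypes. A heterozygous wild animal can leave both alleles in a hifiasm assembly, so reads match two places and get low MAPQ even outside repeats.

First confirm that you indexed only the primary contigs, without alternates or both haplotypes combined. Then map the male's own HiFi reads back, without a MAPQ filter, and check depth in the affected regions.

- Half the usual depth, especially with duplicated BUSCOs above roughly 5%, points to haplotigs. Run purge_dups, check its cutoffs against the histogram, and confirm that BUSCO completeness holds.
- Normal or high depth with many alternative hits suggests unannotated repeats, which is plausible because 44% is modest for a crayfish. Add a species-specific library if needed. Long tandem arrays can escape both RepeatModeler and RepeatMasker, so also run Tandem Repeats Finder on a copy with interspersed repeats hardmasked, and merge the hits into your annotation. This identifies regions to exclude but won't raise MAPQ.
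- Normal depth with only two or a few hits suggests real duplications, which should stay in the reference.

Test any revised assembly with a few million read pairs before remapping everything. Check insert sizes too, since heavily overlapping mates lose much of their power to resolve repeats.

If purging changes little, build a mappability mask with GenMap and call variants in unique regions with normal depth. Use that callable length as the denominator for diversity estimates.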